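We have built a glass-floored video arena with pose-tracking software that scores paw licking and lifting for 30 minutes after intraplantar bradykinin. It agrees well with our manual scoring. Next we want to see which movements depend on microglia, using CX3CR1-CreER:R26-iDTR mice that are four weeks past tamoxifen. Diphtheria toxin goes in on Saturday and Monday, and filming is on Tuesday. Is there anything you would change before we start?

Move both the bradykinin injection and the filming to Thursday. Your four-week gap spares circulating monocytes and skin macrophages, but the toxin will still remove macrophages in the dorsal root ganglia. Those cells can contribute to pain, and no tracking software can separate their loss from microglial loss. Three days after Monday's dose, the ganglia should have refilled while the cord remains largely without microglia.

1. Check the date beforehand, as it rests on little evidence. Take roughly six mice each before toxin and on Wednesday, Thursday and Friday.
2. Count Iba1-positive cells in lumbar ganglia and dorsal horn, and F4/80-positive cells in paw skin. Use the earliest day when ganglion and skin densities approach control values but spinal density stays low.
3. Compare rotarod scores and uninflamed touch and heat thresholds with toxin-treated controls.
4. After filming, stain all three tissues from the filmed mice to establish what was actually missing.

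Restored counts do not guarantee restored macrophage function, and any altered movement could reflect microglia in the brain as well as the cord.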